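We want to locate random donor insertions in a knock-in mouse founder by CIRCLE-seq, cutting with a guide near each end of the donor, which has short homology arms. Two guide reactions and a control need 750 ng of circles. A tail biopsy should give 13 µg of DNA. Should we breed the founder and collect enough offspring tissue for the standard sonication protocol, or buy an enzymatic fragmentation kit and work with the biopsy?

You are choosing between feeding a wasteful process more material and making it waste less. Where nearly everything is lost in preparation, rescuing a few percent multiplies the output, so it pays to ask whether the loss belongs to the assay or to a replaceable step.

With sonication's nominal 1% recovery, your biopsy gives 130 ng and seems hopeless. You would wait months for pups, any one of which may lack some of the founder's insertions.

Try the kit first. Circle recovery can depend strongly on fragmentation, and enzymes can bring it to roughly 7%, perhaps because they leave ends that accept adapters more readily. That would give you about 900 ng, but the figure has little replication behind it. Using spare tail DNA in EDTA-free buffer, set the digestion time for 300 bp and carry 3.5–4 µg through to circles. If you recover about 6% or more, process the founder's DNA the same way, and seek more tissue only if you fall short. Confirm each mapped insertion by junction PCR, since fewer than half may prove real.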